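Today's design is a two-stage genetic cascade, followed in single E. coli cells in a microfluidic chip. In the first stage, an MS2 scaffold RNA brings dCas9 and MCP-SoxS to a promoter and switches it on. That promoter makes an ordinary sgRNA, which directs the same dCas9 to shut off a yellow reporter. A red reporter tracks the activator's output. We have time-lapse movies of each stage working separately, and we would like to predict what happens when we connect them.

You might simply chain the two responses, but the second stage can undermine the first. Ordinary sgRNA apparently outcompetes scaffold RNA for dCas9, so merely making it can erase much of the activation. Build both guides on the same MS2 scaffold, and let location assign their jobs. About 81 bases upstream of the transcription start, the complex activates. Downstream of the promoter it represses, even with SoxS attached. Not every laboratory sees this interference, so check your own cells. Expressing a targetless second guide should leave red unchanged, and the targeted one should still dim yellow.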